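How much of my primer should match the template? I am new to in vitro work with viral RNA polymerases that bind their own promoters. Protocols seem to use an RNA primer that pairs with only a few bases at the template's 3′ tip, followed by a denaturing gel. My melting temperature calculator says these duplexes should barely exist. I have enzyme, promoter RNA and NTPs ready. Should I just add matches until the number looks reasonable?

No. Your calculator assumes free RNA, whereas these proteins can clamp the template and hide some of its bases. One additional match can cost you the whole signal.

Look up which base occupies +1, the incoming-nucleotide position, in a pre-initiation structure, and end your primer opposite it. If no structure exists, buy otherwise identical primers with two and three matches.

Give each primer three lanes. Leave out the NTP complementary to the likely +1 base in the first, assuming the template still allows extension. Restore it in the second, and use all four in the third. An overlong primer can pass lane one and go blank in the others, probably because the restored NTP takes its place. In that case, trim the overlap.

The competing NTP need not make RNA itself, so your no-primer control may be empty. Check activity with a dinucleotide complementary to the first two template bases.

Do run the comparison, because the evidence is narrow and two is no universal answer. Influenza polymerase seats its template one position deeper and accepts capped primers with either ending. Long, preannealed duplexes fall outside this reasoning.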